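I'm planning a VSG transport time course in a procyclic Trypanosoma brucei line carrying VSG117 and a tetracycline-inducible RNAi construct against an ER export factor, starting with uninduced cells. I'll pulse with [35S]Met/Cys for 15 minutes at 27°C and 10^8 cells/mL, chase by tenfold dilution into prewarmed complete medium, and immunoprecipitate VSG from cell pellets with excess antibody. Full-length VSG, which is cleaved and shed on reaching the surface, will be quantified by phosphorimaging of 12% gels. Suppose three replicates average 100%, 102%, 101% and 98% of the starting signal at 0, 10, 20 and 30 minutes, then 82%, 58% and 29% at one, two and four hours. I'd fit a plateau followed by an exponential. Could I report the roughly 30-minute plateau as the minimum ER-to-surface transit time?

A flat signal means either that nothing is leaving or that gains balance losses, so let's see how much gain we would need. From 58% at two hours to 29% at four, the half-life is two hours, and the one-hour point fits that too. Extending this exponential backward gives about 98% at 30 minutes and 116% at zero. So extra labelled VSG amounting to roughly 16% of our starting signal, arriving early in the chase, could produce the plateau with no lag in loss at all.

Could we gain that much? With a 15-minute pulse and steady incorporation, it represents only about two and a half minutes of labelling. Assuming a typical three to five residues per second, a VSG of about 500 residues takes two to three minutes to make, so finishing already labelled chains could supply around half of it. Dilution into complete medium reduces further labelling, but it does not instantly clear the intracellular amino acid pool, which could supply the rest. A quick burst would give an overshoot, up to about 109% at ten minutes, and we see only 102%. However, incorporation tailing off over twenty minutes or so would fit, and replicates would reproduce it faithfully.

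Other explanations worry us less. Excess antibody and the phosphorimager's wide linear range argue against saturation, and prewarmed medium makes a temperature stall unlikely. Transport must take some time, of course, but we have not shown that it accounts for this plateau. Even a real lag would include cleavage at the surface, and our oldest molecules are already 15 minutes old at chase zero.

We can therefore be confident that these data do not establish a 30-minute minimum transit time, although continued incorporation remains only a risk. We should report an apparent lag and a two-hour half-life for cell-associated VSG, and immunoprecipitate shed VSG from the early chase media before assigning a transit time. By 30 minutes, a true lag predicts only a few percent released, whereas masked loss predicts nearly a fifth.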